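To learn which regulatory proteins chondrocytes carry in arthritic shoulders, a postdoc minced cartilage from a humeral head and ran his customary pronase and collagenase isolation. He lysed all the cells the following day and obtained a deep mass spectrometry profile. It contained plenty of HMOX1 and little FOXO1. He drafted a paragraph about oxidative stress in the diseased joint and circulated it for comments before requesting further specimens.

Isolation alone can produce this pattern, because living chondrocytes adjust their proteins during digestion. The paragraph should wait for new specimens that are fixed first. He should hold fresh fragments in 0.1% paraformaldehyde for 2 hours at 4°C, wash them in PBS, and then run his enzymes. Lightly fixed cartilage still gives up its cells and supports measurement of approximately 7,000 proteins. A quicker isolation with translation inhibitors is a poor substitute, as signaling and degradation persist. If the pattern survives early fixation, it more plausibly reflects the shoulder.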